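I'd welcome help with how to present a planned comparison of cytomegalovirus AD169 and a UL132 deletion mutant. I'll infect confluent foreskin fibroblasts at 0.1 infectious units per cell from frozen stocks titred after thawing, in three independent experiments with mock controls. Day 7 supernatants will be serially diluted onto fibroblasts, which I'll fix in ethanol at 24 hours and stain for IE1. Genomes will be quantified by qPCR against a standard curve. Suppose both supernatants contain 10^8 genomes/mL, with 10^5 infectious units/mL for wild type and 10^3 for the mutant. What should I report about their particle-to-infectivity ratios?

Report about 10^3 genomes per infectious unit for wild type and 10^5 for the mutant. The mutant's particle-to-infectivity ratio is therefore about 100-fold higher, with genomes serving as the measure of particles.

The ratios come from dividing 10^8 genomes/mL by 10^5 and 10^3 infectious units/mL. Since genome yields are equal, the difference lies in how often the released material starts an infection. Staining for IE1 at 24 hours scores events up to immediate-early expression, before secondary spread can contribute.

One might wonder whether virions lacking an envelope protein simply survive handling less well. To create a 100-fold gap, the mutant would need to lose an extra 99% of its infectivity, nearly seven additional half-lives, during routine dilution and inoculation. That is implausible for samples handled side by side. Your input stocks were titred after thawing, so any freezing loss there is already accounted for. Faster decay in the culture medium before harvest would itself be a property of the mutant particles, and the day 7 ratio would still be correct.

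Plot genomes, infectious units and their ratio on log axes, showing each of the three experiments with the geometric mean, and do the statistics on log ratios. Suitable wording would be: "At day 7, the UL132 deletion mutant released similar numbers of genomes to AD169 but had approximately 100-fold lower specific infectivity on fibroblasts (10^5 versus 10^3 genomes per IE1-forming unit)."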